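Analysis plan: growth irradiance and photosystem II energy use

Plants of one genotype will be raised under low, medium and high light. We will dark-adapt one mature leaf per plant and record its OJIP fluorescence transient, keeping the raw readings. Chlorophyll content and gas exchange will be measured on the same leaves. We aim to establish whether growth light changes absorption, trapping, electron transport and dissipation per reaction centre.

Standard JIP-test fluxes assume unconnected photosystems. Excitation sharing flattens the initial rise and lowers the calculated fluxes. Because growth light can alter this connectivity enough to create or reverse a treatment difference, every trace will be corrected individually.

We will extract F50, F100 and F300 (50, 100 and 300 µs), FJ (2 ms) and the maximum Fm, then calculate:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- Curvature C = (WE − W)/[VJ × W × (1 − WE)]
- Connectivity p = C/(C + VJ)

All four fluxes, computed with F50 as origin, will be multiplied by that trace's 1 + C. Negative or extreme C values will prompt inspection of the early readings.

We will test p, corrected fluxes and uncorrected fluxes across treatments and report them together. Any difference that vanishes or reverses will be declared model-dependent. Since attributing curvature to connectivity remains debated, we will check both versions against chlorophyll content and CO₂ gain per absorbed photon.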